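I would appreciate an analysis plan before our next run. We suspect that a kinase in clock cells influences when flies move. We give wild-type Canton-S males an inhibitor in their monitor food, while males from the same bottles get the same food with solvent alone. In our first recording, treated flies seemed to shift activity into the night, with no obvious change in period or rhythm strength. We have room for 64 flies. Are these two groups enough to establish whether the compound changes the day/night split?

Yes, those two groups answer that question.

A day/night shift with intact rhythms deserves extra controls when it comes from overexpressing a protein with tim-Gal4. Unrelated proteins can cause such a shift too, and driver-only and UAS-only flies cannot expose it because they make no driven protein. Your animals are wild type and receive the treatment in their food. Neither group bears a transgenic expression burden, so solvent alone is the appropriate control.

1. Randomly assign age-matched males to inhibitor or solvent, 32 per group. Use one batch of food and the same final solvent concentration.
2. Intermix the treatments across monitors, so that position in the incubator is not tied to treatment.
3. Let the flies settle, then record five days in light-dark and at least four in constant darkness. Exclude dead flies by a rule chosen beforehand.
4. Find each animal's mean activity by day, D, and by night, N, and compute (D − N)/(D + N). Do this separately for the two lighting conditions, using subjective day and night once the lights stay off.
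5. Compare treated and solvent groups by Welch's t-test, counting each fly once per condition. Give the size of the difference and its confidence interval.
6. Plot D and N individually. Reduced daytime movement and increased nighttime movement both lower the index, but they mean different things.
7. Estimate period and rhythm strength from the dark records, since a drifting rhythm would move activity across your scoring windows.

If the groups differ, conclude that the compound at this dose changes how activity is divided between day and night. Whether it acts through your kinase, and whether it acts in clock cells, are later questions, because feeding exposes the whole animal and inhibitors can have other targets.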